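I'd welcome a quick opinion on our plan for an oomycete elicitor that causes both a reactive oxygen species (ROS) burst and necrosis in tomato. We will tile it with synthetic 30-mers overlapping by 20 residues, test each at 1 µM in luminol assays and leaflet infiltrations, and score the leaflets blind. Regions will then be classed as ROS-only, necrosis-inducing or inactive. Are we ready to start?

You would be assigning functions to parts of a protein from how they behave once separated from it. Separation needn't affect all responses equally. A piece might last long enough, or hold its shape well enough, for one assay and fall short in another, creating an apparent division of labour.

Your ROS-only class is where this would show. It could contain the very region that causes necrosis, and send you hunting for a second epitope that doesn't exist.

With one family of fungal elicitors in Nicotiana benthamiana, a free peptide can elicit ROS but no visible death, whereas that segment kills at 1 µM as a His-tagged maltose-binding protein (MBP) fusion. The mechanism is unsettled, and for your protein in tomato this is only a suspicion.

To check it, run the ROS screen first, then make the active core as an uncleaved His-MBP fusion with exactly the peptide's boundaries. Infiltrate both at equal molarity, well above the full-length protein's half-maximal dose, beside identically purified MBP and the full-length fusion. Do this three times independently. Reliable killing by the peptide would clear your original plan. If the core kills only when fused, map necrosis with fusions and use the peptides for ROS alone.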